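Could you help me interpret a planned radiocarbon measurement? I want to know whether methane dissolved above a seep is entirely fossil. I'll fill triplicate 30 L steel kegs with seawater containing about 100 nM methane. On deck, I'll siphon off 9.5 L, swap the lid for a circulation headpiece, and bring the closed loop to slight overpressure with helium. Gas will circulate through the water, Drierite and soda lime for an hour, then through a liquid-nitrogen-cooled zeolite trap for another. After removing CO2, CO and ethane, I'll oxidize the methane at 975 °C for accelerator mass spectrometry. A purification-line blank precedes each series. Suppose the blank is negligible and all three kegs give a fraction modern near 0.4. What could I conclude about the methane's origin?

I'll start with how much methane I have. The remaining 20.5 L at 100 nM holds about 2.05 µmol, so even a fraction of a microgram of foreign carbon is worth counting against its 25 µg.

Clean steel, helium and Drierite should contribute little. Soda lime and zeolite can carry CO2, but that is removed before combustion. Foreign methane, however, would survive every purification step. Could it enter during the lid swap? At about 2 ppm, 50 mL of air holds only 0.004 µmol, shifting fraction modern by roughly 0.003.

But what replaces the water I siphon off? As described, 9.5 L of air does, and topping up with helium doesn't remove it. That is roughly 0.4 mol of air, carrying 0.8 µmol of methane. Atmospheric methane has a fraction modern around 1.3, partly from nuclear industry emissions. With entirely fossil dissolved methane, I would therefore expect about 0.8 × 1.3 / 2.85, or 0.36. All three kegs would agree because they have the same headspace, and the purification-line blank would never see it.

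So I couldn't conclude that the seawater contains any modern methane. A result near 0.4 is about what entirely fossil methane would give with this procedure, although the correction is too rough to exclude a small younger component. I would displace the water with helium, keep the opening under helium during the swap, and run methane-stripped water through the whole keg procedure as a blank.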